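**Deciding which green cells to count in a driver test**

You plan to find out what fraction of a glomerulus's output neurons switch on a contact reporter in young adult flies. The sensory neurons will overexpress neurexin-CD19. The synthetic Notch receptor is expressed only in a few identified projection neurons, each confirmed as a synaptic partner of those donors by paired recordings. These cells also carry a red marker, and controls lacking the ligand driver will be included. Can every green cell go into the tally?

A hasty tally can mistake unconnected neurons for partners when the receptor is spread across the antennal lobe. In that arrangement, an overexpressed neurexin fusion can label projection neurons of the wrong glomeruli even though it reaches active zones. Labs differ in what they see, so anyone using a broad receptor driver should check known non-partners.

Here, only confirmed partners carry the receptor. A non-partner cannot respond, wherever the ligand sits and however much of it there is. Your question is how often established partners report, and the ordinary count answers it.

**Procedure:** Image experimental and control brains under the same conditions, and set the green threshold from the controls. In each lobe, divide the number of cells that are both red and green by the number of red cells. Report that fraction alongside the control value. Read a dark red-marked cell as an undetected partner, and stain for the receptor if there are many.

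**Action:** Leave the ligand as it is, and count every red cell whose green signal clears the threshold.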